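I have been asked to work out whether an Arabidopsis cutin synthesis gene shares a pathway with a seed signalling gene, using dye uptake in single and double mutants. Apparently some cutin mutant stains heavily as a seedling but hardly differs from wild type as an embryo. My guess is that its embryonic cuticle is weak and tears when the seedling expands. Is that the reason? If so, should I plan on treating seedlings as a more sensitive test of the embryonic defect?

The mismatch does occur, but my tearing explanation is only a guess. The enzymes could instead do their important work after germination. I therefore cannot treat a blue seedling as a magnified embryonic defect. Doing so might lead me to join two genes in a seed pathway on the strength of a leak that appears later.

I need embryo scores for both single mutants and the double. I will tag flowers at anthesis and dissect fully expanded, immature embryos, with wild type and ale1-4 as controls. Since wild type admits progressively less dye from mid torpedo on, I must check stages, or a slow double mutant could pass for an enhanced one.

I will try 0.05% toluidine blue with 0.4% Tween-20 for one minute, followed by five rinses. Once wild type stays clear and ale1-4 turns blue, I can score roughly 30 undamaged embryos each. Any genotype leaking only as a seedling gets a longer embryo stain beside wild type. I will build the pathway argument on the embryo scores and list the seedling results separately.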